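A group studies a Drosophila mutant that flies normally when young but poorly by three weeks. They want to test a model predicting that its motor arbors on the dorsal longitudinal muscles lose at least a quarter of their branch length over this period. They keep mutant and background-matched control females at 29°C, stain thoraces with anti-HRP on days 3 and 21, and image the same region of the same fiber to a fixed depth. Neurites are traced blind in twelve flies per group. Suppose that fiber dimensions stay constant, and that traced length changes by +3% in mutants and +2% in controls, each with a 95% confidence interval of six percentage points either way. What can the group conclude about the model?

The model requires mutant arbors at day 21 to be at most three quarters of their day 3 length. The measured change is +3%, with an interval from a 3% loss to a 9% gain, so the predicted loss lies far outside it. Relative to controls, the change is about one percentage point, with an uncertainty of roughly eight or nine if the groups are independent. Twelve flies per group was therefore enough for this question.

I then ask whether anything else about the older samples could conceal a loss that large. A shrinking muscle could pull more arbor into a fixed imaging volume, but fiber dimensions are constant. Older tissue might admit antibody less well, but that would tend to shorten the traced length. Better staining with age should also lengthen the control traces, which barely move. Blind tracing makes observer expectation an unlikely explanation.

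Keeping flies at 29°C accelerates aging, but both genotypes share it, and the measurements span the period in which flight fails. Different individuals are necessarily sampled at each age, so selective death of the worst mutants could flatter the later group. However, no excess mortality is described, and poor flight is a feature of the flies still alive at three weeks, so they are the ones the model has to explain.

Anti-HRP marks neuronal membrane whether or not a branch transmits properly. That limits what can be said about function, but the prediction concerns length, which is what was traced. Loss could also be concentrated outside the sampled region, although the model as stated gives no reason for this fiber to be spared, and adding one now would be revising it.

I would conclude that the prediction is contradicted, and report that mutant branch length in the sampled region is maintained through day 21, with net losses beyond a few percent unlikely. I am confident of that for this region and reasonably confident for these arbors generally. The flight decline very probably has a cause other than large-scale branch loss.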